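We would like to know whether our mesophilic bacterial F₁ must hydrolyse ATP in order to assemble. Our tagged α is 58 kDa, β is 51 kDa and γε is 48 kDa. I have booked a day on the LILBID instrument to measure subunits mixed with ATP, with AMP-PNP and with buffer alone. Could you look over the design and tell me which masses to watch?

F₁ grows by whole αβ pairs, and the last pair appears to tolerate less disturbance at the nucleotide site than the first two. AMP-PNP can therefore give only α₂β₂γε even when hydrolysis is unnecessary, and your design could suggest a false requirement.

Add ADP and ATPγS samples. Incubate α, β and γε at 3:3:1 for an hour at 4 °C, with nucleotide and MgCl₂ at 2 mM each. Retain both in the ammonium acetate and desorb gently.

Your masses are 48 + 109n, or 157, 266 and 375 kDa. Mark charges one to five, allowing for ε loss. Score each sample separately for 375 kDa, trusting an absence only when ATP gives that species at the same settings. Full rings with ADP would show that hydrolysis is dispensable, whatever AMP-PNP does.

Follow up absences with gel filtration and δ binding, since a fragile ring could also go undetected, and compare activity with cell-assembled F₁. Laboratories disagree about this analogue effect, so treat it as a prediction to test on your protein.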